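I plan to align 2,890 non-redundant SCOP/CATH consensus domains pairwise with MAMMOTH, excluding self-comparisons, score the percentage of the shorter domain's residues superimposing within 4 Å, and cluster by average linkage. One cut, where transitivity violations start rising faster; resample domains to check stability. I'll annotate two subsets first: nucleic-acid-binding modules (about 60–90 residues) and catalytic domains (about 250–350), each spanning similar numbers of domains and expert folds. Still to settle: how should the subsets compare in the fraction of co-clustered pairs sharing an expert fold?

The obvious expectation is similar agreement in both subsets. They have similar numbers of domains and folds, the score is expressed as a percentage, and the same cut applies to both.

That requires a given percentage to mean the same thing at every length, and with a fixed 4 Å tolerance it doesn't. A 70-residue domain has only a few secondary structure elements, and matching two helices or a small sheet, roughly 35 residues, already scores 50%. Unrelated folds often share that much. A 300-residue domain needs 150 residues superimposed on a similarly sized partner to score the same, which usually requires shared overall topology. Dividing by the shorter length also lets a small module score highly against a fragment of a much larger domain.

With about a fourfold length difference between subsets, this bias is substantial and falls mainly on one of them. Average linkage damps occasional chance matches, but cannot remove a background raised across all small domains. The transitivity criterion picks one compromise threshold, which will be relatively permissive for small domains and strict for large ones. Resampling preserves the length bias, so the clusters could look stable while still mixing folds. Large folds may be split, but splitting does little harm to a measure that counts only co-clustered pairs.

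I'll plot different-fold scores against length, recluster using a length-corrected significance score such as MAMMOTH's Z-score, and compare each subset with length-matched domains of other functions.

As planned, the expectation of equal agreement fails. The nucleic-acid-binding modules should show a lower fraction of co-clustered pairs sharing an expert fold, and their size alone can produce that gap, without their folds being any less distinct.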